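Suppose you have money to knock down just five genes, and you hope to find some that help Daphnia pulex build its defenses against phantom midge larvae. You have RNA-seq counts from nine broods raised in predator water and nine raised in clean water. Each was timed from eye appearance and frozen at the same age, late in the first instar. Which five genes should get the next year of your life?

Most of you would test cue against control and take the top hits. You might then spend a year studying molting. Equally old broods can be at different distances from their next molt, and this can shape expression more than the cue does. If exposed broods trail behind, every gene that falls before molting looks induced.

So before ranking anything, look up two premolt markers, chitin synthase 1 (kkv) and neverland1 (nvd1). Color a principal component plot of about 500 highly variable genes by their levels. A cluster high in both is premolt, and an intermediate one is still getting there. Count exposed and control broods in each, keep only clusters with replicates of both, and report what you dropped.

Next, take the first principal component of the two markers' variance-stabilized counts as a phase score. Provided the treatments' scores overlap, test `~ phase + treatment` against `~ phase` by likelihood ratio within a cluster. Choose your five from that ranking. Cuticle genes that survive remain eligible, since a gene can follow the molt and also answer the predator.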